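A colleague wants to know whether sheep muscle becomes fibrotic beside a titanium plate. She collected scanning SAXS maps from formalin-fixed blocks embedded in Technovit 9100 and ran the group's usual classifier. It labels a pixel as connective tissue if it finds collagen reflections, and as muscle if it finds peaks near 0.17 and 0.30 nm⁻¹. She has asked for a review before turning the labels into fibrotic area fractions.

Take the fibrotic fraction from collagen-stained adjacent sections unless you can show that collagen still gives peaks in these blocks. Technovit 9100 embedding can erase those peaks, so even a dense scar could score as free of fibrosis. Mechanical strength is no guide to which signal survives.

To check, sum meridional profiles over known fascia and look for orders at q = 2πn/D, with D near 64–67 nm. If none appear, drop the collagen rule.

The muscle rule also needs repair, since it affects the denominator. Both myofibril peaks can persist, but at roughly 1.4 times the q your classifier expects. Start near 0.25 and 0.43 nm⁻¹, refine on summed equatorial profiles, and refit every pixel with two broad Gaussians and a background. Require a position ratio close to √3 and scattering at right angles to the fibres. Do not count all remaining pixels as scar, because they may hold fat or bare resin.

Evidence for this behaviour is sparse and comes from cattle, so also scan unprocessed sheep tissue and a piece removed just before embedding.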